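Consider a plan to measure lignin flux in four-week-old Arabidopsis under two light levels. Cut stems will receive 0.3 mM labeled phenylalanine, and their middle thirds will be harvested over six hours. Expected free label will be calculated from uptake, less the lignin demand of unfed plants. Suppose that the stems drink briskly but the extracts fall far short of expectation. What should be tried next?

Begin with the expectation, which treats everything unaccounted for as one substance in one place. A bulk figure overstates a minor ingredient whenever others are hidden inside it. Chemists meet this when loose polymer particles, trapped in precipitated cellulose, are counted as polymer bonded to it.

Here the hidden ingredients are label in other tissues and products. The shortfall therefore need not mean poor extraction, and weeks could go into recovering phenylalanine that was never there.

Mid-stem tissue contains roughly a twentieth to a thirtieth as much free label per gram as the first 2 cm, despite matching endogenous pools. The base probably acts as a sink, and its demand appears to grow with supply, making unfed rates too low.

Confirm the profile in rinsed 2 cm segments, then move the flux measurement to the basal one, pooling about ten per replicate. Follow precursor enrichment and take the slope of labeled lignin against time. Compare feed concentrations before calling that flux native.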